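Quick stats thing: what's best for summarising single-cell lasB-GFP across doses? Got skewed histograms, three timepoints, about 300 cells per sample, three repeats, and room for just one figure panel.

Plot median GFP per cell against dose, with one coloured line per timepoint. Medians cope well with skew, and 300 cells is plenty to estimate each one.

Subtract background, take the median of each sample, and show the three repeats as small, slightly offset dots, with the line passing through their mean. With only three repeats, the dots say more than error bars. Use a log dose axis with zero set apart, and a log fluorescence axis with geometric means if the values are positive and span more than about tenfold. Light to dark shades of one colour make the time order obvious.

Check the histograms first, though. If the skew is really an off population plus a bright minority, the median can miss the response. In that case, plot the percentage of cells on in the same layout, using the 99th percentile of the matched undosed control as your threshold. If the spread itself is your message, use violins of log intensity at the most informative timepoint, with the repeat medians overlaid.

For any statistics, n is three, because cells from one culture aren't independent repeats. If the curves plateau, fit each repeat separately and compare log EC50 or maximum response, keeping repeats paired across times. Your legend could read: "Dots show medians of about 300 cells; lines connect means of three independent experiments."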